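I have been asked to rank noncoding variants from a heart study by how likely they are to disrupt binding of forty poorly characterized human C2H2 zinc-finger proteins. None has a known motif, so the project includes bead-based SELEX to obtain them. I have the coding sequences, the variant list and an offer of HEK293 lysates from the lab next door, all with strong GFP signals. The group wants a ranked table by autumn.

I can only score variants for proteins that yield motifs, so protein production sets the reach of my table. The lysates are tempting, but human origin and brightness do not predict success. I should expect perhaps seven motifs from them, against twenty or so from wheat germ extract. Bacterial translation would probably do worse than either. These are loose estimates, since tags and construct lengths also matter, and I can test them by running a few matched constructs and known binders side by side.

I will put each insert into an SP6 vector with N-terminal eGFP, adding array-only versions of the large proteins. I need 5 µL of coupled wheat germ reaction per selection per cycle. After capture on anti-GFP beads and washing, I will bind the library for an hour in zinc-supplemented buffer with about 140 mM KCl at pH 7.

I will use blots only to spot failed expression, and try the lysates on whatever fails. Once motifs are confirmed independently or by replicate, I will score both alleles of each variant. Proteins without motifs will be marked as unassessed, so that nobody reads them as unaffected.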